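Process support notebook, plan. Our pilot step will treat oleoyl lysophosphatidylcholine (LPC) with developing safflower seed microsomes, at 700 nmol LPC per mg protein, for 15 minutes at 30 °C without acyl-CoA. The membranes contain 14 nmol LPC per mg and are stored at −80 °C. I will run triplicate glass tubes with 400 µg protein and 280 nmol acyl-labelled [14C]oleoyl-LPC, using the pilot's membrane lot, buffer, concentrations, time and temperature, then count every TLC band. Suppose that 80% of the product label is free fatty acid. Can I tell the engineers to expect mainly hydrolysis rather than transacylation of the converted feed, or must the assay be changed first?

The assay has to represent the pilot, so the first comparison is substrate loading. Adding 280 nmol to 400 µg protein gives 700 nmol per mg, exactly the pilot ratio. That much LPC can act as a detergent and shift the balance between enzymes, which would undermine a claim about intact seeds. Here, however, the concentrations also match, so the pilot membranes will suffer the same disruption. Any activity lost at −80 °C is likewise lost to both, since they use one lot.

Isotope dilution is too small to matter. Each tube contains 5.6 nmol endogenous LPC, about 2% of the added amount. Residual acyl-CoA or membrane lipids might donate some acyl groups, but the resulting phosphatidylcholine would still carry the feed's label and be counted.

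The accounting also holds. Transacylation between two LPC molecules puts both acyl chains into one phosphatidylcholine, while hydrolysis releases one fatty acid per LPC. Counts therefore measure feed consumed by each route, and no factor of two is needed. Some fatty acid could arise through phosphatidylcholine that is made and then cleaved. An endpoint cannot exclude that sequence, but the engineers would still receive hydrolysed feed at 15 minutes.

All three tubes could share an analytical bias, most plausibly loss of LPC to the aqueous phase during extraction. That would distort percentage conversion while barely affecting the split between fatty acid and phosphatidylcholine, which both extract well. Trace fatty acid in the tracer could dominate only if conversion were negligible, which counting every band would reveal.

Run the assay unchanged. If 80% of product label is free fatty acid, you can confidently tell the engineers to expect mainly net hydrolysis, accounting for about four fifths of the converted feed, with this membrane lot under the stated pilot conditions.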